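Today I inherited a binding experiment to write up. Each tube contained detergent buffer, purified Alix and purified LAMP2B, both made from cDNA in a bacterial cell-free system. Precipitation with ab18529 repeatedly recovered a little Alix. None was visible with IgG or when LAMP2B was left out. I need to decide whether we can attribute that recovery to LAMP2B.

Could anything else be carrying the Alix? With human cell lysate I would suspect LAMP2A, because ab18529 can collect it together with its partners. These proteins came from defined cDNAs in a bacterial system, however, so the tubes contain no LAMP2A. An isoform blot or knockout would add nothing.

The usual controls therefore answer the question. Recovery requires both the antibody and LAMP2B. I'll write that Alix co-precipitates with recombinant LAMP2B under these conditions, show the controls beside the input, and keep the conclusion to the purified system.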